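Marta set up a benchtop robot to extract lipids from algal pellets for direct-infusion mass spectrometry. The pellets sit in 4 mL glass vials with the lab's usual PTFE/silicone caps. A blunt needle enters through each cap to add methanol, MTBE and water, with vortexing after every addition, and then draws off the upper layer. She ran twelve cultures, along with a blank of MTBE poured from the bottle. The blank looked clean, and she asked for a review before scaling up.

Most people would start with those caps, because they reseal and show the solvent an inert face. However, repeated punctures fracture that PTFE face, and vortexing washes MTBE over the silicone behind it. The extracted polysiloxanes can suppress ionization and use up fragmentation scans. Marta's blank could not reveal this, because it never touched a pierced septum.

She should change to plain PTFE discs with no elastomer backing, which can be expected to lower polysiloxane peaks roughly a hundredfold or more. She should also replace the blunt needle with a conical, side-port needle (point style 5), since blunt tips can core the discs and clog the syringe. The discs do not reseal, so she should add labeled internal standards first, hold waiting vials at about 4°C and process them promptly.

The size of the benefit has not been established for her robot. Before scaling up, she should take blanks with each closure through every puncture and vortex step, then compare the series of peaks spaced 74.019 Da apart.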